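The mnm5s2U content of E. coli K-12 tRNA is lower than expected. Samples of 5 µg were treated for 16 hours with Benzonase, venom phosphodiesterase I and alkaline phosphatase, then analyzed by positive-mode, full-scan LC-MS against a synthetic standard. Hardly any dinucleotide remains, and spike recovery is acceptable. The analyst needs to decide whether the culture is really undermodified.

Extract m/z 458.1 ± 0.2 across the whole run. Extensive digestion with these enzymes can release some mnm5s2U as an unidentified product 154 Da heavier, which neither dinucleotide loss nor spike recovery excludes. Verify its isotope pattern, modified-base fragments and absence from an enzyme-only blank. Sum area divided by response factor for this product, the nucleoside (304.096) and the dinucleotide (610.121), using each form's own factor. If substantial extra forms cannot be calibrated, report the free nucleoside as a lower bound. Evidence is limited, so apply no fixed correction.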